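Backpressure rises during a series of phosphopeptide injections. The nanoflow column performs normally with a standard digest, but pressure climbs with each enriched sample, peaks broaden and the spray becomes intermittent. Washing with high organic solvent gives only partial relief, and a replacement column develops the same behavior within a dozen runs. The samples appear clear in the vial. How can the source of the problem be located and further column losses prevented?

The likeliest cause is fine particles of enrichment resin carried into the eluate. They are invisible in the vial and do not dissolve in organic solvent. Leached metal or precipitated material is the next possibility, followed by residual lipid or detergent, which could explain the partial relief from washing.

1. Locate the restriction by recording pressure at fixed flow while removing the emitter, column and trap in turn. Particles usually block the first frit or bed they meet.
2. On an expendable trap or column, inject a mock enrichment containing no peptide several times. Rising pressure implicates the resin or reagents, while stable pressure points to the lysate.
3. Spin a real sample at 16,000 g for 10 minutes and inject only the upper portion. Improvement confirms particulates.

For prevention, pass eluates through a C8 plug or low-binding 0.2 µm filter, then acidify and desalt on a C18 StageTip. With magnetic beads, repeat the magnet separation in a fresh tube first. Spin after reconstitution and leave the last few microliters behind. If the lysate is responsible, add protein precipitation or SP3 cleanup before digestion. If filtered blanks still clog, replace the resin lot and buffers.

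Fit an inline filter or sacrificial trap, replace the sputtering emitter, and flush the needle and loop before installing another column.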